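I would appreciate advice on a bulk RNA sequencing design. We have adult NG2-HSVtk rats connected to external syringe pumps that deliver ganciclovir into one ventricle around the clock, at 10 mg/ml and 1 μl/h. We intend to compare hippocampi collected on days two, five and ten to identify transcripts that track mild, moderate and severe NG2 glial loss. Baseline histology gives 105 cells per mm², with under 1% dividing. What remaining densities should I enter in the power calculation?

Most people would first build a gradual decay curve from the baseline division rate, perhaps steepening it a little to allow for replacement. That would give you three distinct densities on paper, whereas all three are likely to be near zero. Dying NG2 glia prompt their neighbors to divide, and the ongoing infusion then kills those neighbors. The cycle appears rapid enough to reach virtually every cell before your first collection.

Here is how I would redesign the experiment.

1. Work out the exposure. Concentration × flow × 24 comes to 240 μg per day. An external pump should behave like an implanted one if delivery is steady.

2. Enter baseline density multiplied by expected survival. Allow for about 85% depletion at 24 hours, giving 105 × 0.15, or roughly 16 cells per mm², with generous variance. From 48 hours, assume over 99% depletion, giving about one or fewer.

3. Put the graded samples inside day one, for example at 6, 12 and 24 hours. Keep 48 hours as the fully depleted group, with matched vehicle controls. If you dilute the drug, still pilot early collections, because a lower dose mainly postpones the same endpoint.

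4. Reserve tissue from each sequenced hippocampus for NG2/Olig2 double-positive counts. Do not pool sides, as the infused one is more depleted. NG2 signal alone will mislead because pericytes also express it. Check that Olig2-positive, NG2-negative cells have not accumulated.

5. Include BrdU during infusion to look for recruitment. Judge specificity from ganciclovir-treated wild types, pericyte coverage and blood-brain barrier leakage.

6. Plan for secondary changes in the RNA. Cytokines can rise within a day, and you may lose most hippocampal neurons within two.

These kinetics rest on limited evidence, and other laboratories have had mixed results. Check them with a small histology pilot before paying for libraries.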